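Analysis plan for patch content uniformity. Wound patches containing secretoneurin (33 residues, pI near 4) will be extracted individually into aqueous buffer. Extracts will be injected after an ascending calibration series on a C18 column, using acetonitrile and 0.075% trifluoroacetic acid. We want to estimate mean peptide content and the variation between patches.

The customary safeguard between injections is a stronger gradient. However, such a peptide reportedly carries over even after 98% acetonitrile, especially without protamine, which could disguise an underfilled patch. We will therefore run blanks after the top standard and concentrated extracts.

If peptide appears in them, we will try 75 µg/mL protamine, one workable option with no proven advantage over others. If carry-over becomes negligible, with clear solutions, resolved peaks and confirmed recovery, every standard and extract will be spiked. Otherwise, we will try needle washes and repeat blanks until clean.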